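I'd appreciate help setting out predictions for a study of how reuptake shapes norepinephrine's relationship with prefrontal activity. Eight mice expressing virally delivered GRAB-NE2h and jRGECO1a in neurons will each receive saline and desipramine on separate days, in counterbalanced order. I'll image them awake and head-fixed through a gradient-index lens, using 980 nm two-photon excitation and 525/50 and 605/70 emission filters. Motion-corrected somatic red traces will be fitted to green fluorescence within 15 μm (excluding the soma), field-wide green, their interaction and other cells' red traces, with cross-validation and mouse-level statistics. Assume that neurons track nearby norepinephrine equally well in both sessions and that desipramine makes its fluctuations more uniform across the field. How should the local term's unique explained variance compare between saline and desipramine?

I start from what unique explained variance measures: the held-out prediction lost when I drop the local term and refit. Local green earns credit only for information that the other predictors lack. If desipramine makes local and field-wide fluctuations more alike, the field-wide trace becomes a better substitute, even though neurons follow nearby norepinephrine just as faithfully.

Could jRGECO1a light from surrounding dendrites leak into the green channel and manufacture a local relationship? Excluding the soma wouldn't remove that. However, its calcium-dependent emission peaks near 590–600 nm, with very little inside the 500–550 nm passband. To erase the comparison, leakage would have to rival the spatially distinct GRAB signal, which seems unlikely with reasonable expression. The other cells' red traces also absorb shared neuropil activity. I'd expect at most a small floor in both sessions.

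I also wonder whether elevated norepinephrine could saturate the high-affinity sensor. Severe compression would flatten the green traces and weaken even a local-only model. Partial compression is more plausible, and would probably add to the decline without reversing it.

So I predict that the local term's unique explained variance will be higher with saline and lower with desipramine, with more variance shared between local and field-wide signals. Local-only and full-model performance can stay about the same. I'd drop the interaction along with the local term when measuring the total local contribution, and report local–field correlation alongside it. Under your assumptions, the decline reflects greater redundancy between predictors, with neuronal sensitivity to norepinephrine unchanged.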